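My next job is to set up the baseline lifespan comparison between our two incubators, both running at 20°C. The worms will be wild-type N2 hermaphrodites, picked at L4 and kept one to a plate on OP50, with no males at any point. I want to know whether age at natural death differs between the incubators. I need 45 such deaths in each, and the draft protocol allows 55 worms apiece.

Unmated worms living alone make me think about losses, so I should check whether 55 is too lean. The expensive case is the spermless fog-2 female. Left unmated, over half of those die from a ruptured vulva, and after a short mating about half succumb to internal hatching. With them I would plan on 40–45% dying of old age and, as the numbers vary among labs, confirm ours by following a small batch through to death.

My worms are wild-type hermaphrodites, though, and they fertilize their eggs with their own sperm. On this food and at this temperature, about nine in ten should die of old age. Mating would change that, since mated hermaphrodites also lose about half to internal hatching, but these will never meet a male.

The arithmetic is 45 / 0.9, which gives 50 worms. Starting 55 leaves a modest cushion. I will log the date and reason for each loss as I always do, and run the protocol as drafted, with 55 per incubator.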